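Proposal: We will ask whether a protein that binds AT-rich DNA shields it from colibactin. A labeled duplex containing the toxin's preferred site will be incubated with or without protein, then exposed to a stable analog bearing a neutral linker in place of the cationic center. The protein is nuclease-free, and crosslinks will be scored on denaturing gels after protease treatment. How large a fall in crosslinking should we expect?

Review: Loss of DNA to contaminating enzymes would normally concern me, but the protein is nuclease-free.

A fall requires a starting signal, and you're assuming one from a probe stripped of a targeting group. A group that promotes binding at one site may also forbid it at others, so a molecule without it can end up preferring what it once refused.

The missing cation probably both favors your AT-rich site and disfavors guanine. You may see almost no crosslinking with or without protein, and wrongly conclude that the protein offers no protection.

Intact reactive groups don't guarantee the same target: a neutral-linker analog can reverse colibactin's preference in favor of GC centers. As this rests on one compound, measure the baseline before predicting an effect size. Without protein, test matched single-site duplexes with single and double GC substitutions, using both the analog and producing bacteria, with an isogenic nonproducer control. Compare subsaturating rankings within each agent and map the reacting bases. If they differ, do the shielding experiment with the bacteria, since moving to a GC-centered duplex would abandon the site you care about.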